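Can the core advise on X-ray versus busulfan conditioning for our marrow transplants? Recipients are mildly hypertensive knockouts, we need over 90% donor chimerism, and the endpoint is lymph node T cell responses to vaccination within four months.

We'd use X-rays, which more reliably give over 90% chimerism, including in T cells, within four months. Mild hypertension alone isn't a reason to avoid them.

1. For B6-background mice, give about 9 to 10 Gy in two equal fractions three to four hours apart, using the dose validated for your irradiator. Pilot a few knockouts if their tolerance is unknown.
2. Inject about 5 million congenically marked marrow cells intravenously within 24 hours. Provide wet food and monitor weight closely for three weeks.
3. Check chimerism by lineage at eight and twelve weeks, since total CD45 chimerism hides lagging T cells.
4. Vaccinate at around twelve weeks, alongside identically conditioned controls, and gate donor and host T cells separately at harvest.
5. Include unirradiated mice of both genotypes, and confirm that each group's nodes swell comparably against its own unvaccinated controls before interpreting specific counts. Irradiated iNOS-deficient hosts can fail to trap lymphocytes, which mimics poor expansion. Other vascular genes may not behave this way, but the hypertension makes it worth checking.

If the 90% threshold applies strictly to T cells, surviving host cells can leave you borderline, so consider adding T cell-depleting antibody around conditioning.

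Busulfan, typically 20 to 25 mg/kg intraperitoneally daily for four days, with marrow one to two days later, is better if the line has kidney disease or tolerates radiation poorly. It gives good myeloid engraftment but spares more host T cells. If the deleted gene affects DNA repair, either method needs a dose-finding pilot.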